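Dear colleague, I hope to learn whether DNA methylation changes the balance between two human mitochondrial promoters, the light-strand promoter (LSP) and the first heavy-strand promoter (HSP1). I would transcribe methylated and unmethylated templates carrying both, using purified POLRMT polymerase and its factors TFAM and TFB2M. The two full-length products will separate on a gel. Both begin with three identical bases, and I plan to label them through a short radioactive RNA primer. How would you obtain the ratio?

Most people would first try a two-base primer, or a trimer moved along to end at +4, hoping to prevent slipping on the repeat. With your proteins at LSP and one nucleotide supplied, both disappoint. The dinucleotide gains extra repeated bases or becomes a dead-end product, and the moved trimer primes poorly. The trimer matching +1 to +3 primes efficiently and specifically. It also gives full-length RNA from HSP1, though its superiority there is unsettled.

Label that trimer with 5′ phosphorus-32 and use it at 10 µM, with 100 nM template and 500 µM of each nucleotide. Add TFAM, then 1 µM TFB2M, then 1 µM POLRMT. Titrate TFAM on both templates, because excess inhibits. On ordinary two-promoter DNA, LSP peaks near 300 nM and HSP1 near 1 µM.

Stop after 5–15 minutes at 32°C, while synthesis is linear, and run a denaturing gel that retains free primer. Multiply each product's fraction of lane counts by 10 µM, then compare the LSP to HSP1 ratios at matched TFAM concentrations.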